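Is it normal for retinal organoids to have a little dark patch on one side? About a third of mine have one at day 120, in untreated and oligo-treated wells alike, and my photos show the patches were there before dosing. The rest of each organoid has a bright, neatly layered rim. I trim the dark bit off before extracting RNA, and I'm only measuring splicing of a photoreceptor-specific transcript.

Yes, that's normal. It's almost certainly retinal pigment epithelium, which often develops alongside neural retina. The patches predate dosing and the rims look healthy, so I'd carry on. A little leftover pigment epithelium won't contribute a photoreceptor-specific transcript or shift its isoform ratio.

Trimming is still useful, because melanin can co-purify with RNA and inhibit RT-PCR. For your next harvest:

1. Cut just outside the pigment, keeping as much bright rim as possible, since that's where the photoreceptors are.
2. Trim treated and untreated organoids alike, and lyse each promptly.
3. If an eluate looks brownish or amplifies poorly, dilute it five- to tenfold or add BSA to the PCR at about 0.4 µg/µl.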